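Many tests detect an event only when it sets off a second one, and so they undercount.

Certain electronic cortisol sensors rely on a DNA strand changing shape as it captures the hormone. At some temperatures capture continues but the signal vanishes, probably because the strand is already folded appropriately. A usable strand can then be rejected.

Likewise, a solvent may be judged harmless to coral because nothing bleaches or dies. Yet low doses of dimethylformamide can make one species push out its digestive filaments, for unknown reasons. In both cases, something real fails to produce the expected sign.

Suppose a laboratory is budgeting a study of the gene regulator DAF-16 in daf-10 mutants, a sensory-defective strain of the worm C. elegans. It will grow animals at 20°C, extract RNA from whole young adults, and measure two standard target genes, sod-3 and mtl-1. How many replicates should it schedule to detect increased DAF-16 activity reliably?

Any sample-size calculation assumes that the chosen sign will appear. These genes are the counterpart of the shape change or the bleaching, and in these worms they stay near normal, even though the animals largely need DAF-16 for their long lives. Why is unknown. More replicates would only add confidence to a mistaken dismissal.

The budget should be built around genes that DAF-16 turns down, which make up most of this mutant's DAF-16-like signature. Measure dod-24, dod-17 and C32H11.4, scoring them separately from genes it turns up. Start with at least three independent populations on identical food, and use their variability to plan for a twofold fall. Because other regulators affect these genes too, reserve time to repeat the comparison in worms lacking daf-16 and in worms lacking daf-12. A change that depends on DAF-16 should become significantly smaller without it.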